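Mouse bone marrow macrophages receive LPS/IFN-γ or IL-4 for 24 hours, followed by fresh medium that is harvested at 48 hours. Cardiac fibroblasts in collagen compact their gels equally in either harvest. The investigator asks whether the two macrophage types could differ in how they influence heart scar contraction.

**How can such matching results arise?** Inflammatory macrophages release many distinguishing cytokines early, so the medium change can discard the difference.

**What should be tested instead?** Measure cytokines in both the 0–24 and 24–48 hour media, since mouse timing needs confirming. If differences fade, recreate the early concentrations with recombinant proteins. Omit the stimulants, which can affect gels directly.

**When is that mixture trustworthy?** With the stimulants added back, it should reproduce the early medium's compaction. If so, compare the stimulant-free mixtures. Otherwise, suspect missing factors or wrong doses.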